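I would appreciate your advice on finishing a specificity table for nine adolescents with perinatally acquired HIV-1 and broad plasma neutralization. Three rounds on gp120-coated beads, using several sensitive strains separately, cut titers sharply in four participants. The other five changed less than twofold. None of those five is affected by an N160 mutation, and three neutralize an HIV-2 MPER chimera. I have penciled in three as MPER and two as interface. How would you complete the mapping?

Hold those five assignments, because any of them could belong in the V3-glycan/N332 row. Monomeric gp120 can leave that activity largely intact, possibly in half of the broad plasmas that have it.

Start by running all nine plasmas against pseudoviruses lacking supersite glycans singly and in pairs. Paired deletions matter because these antibodies can switch among neighboring glycans. Use about six sensitive backgrounds covering different subtypes, and express each loss as the unmutated ID50 divided by the mutant ID50. Consistent drops in more than three backgrounds outweigh a negative bead experiment.

Meanwhile, add positions 166, 169 and 171, as apex responses often ignore N160. Chimera neutralization frequently overstates the MPER's contribution, so keep that label only where MPER peptide competes away HIV-1 neutralization. An interface label needs support from interface mutants. For the four depleted samples, also try competing neutralization with a resurfaced core to assess the CD4-binding site.

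Fill in the table using median losses and the proportion of viruses affected, leaving room for mixed or unmapped cases. Show adsorption beside the knockout data. Experience elsewhere is inconsistent, and that comparison will tell you whether the problem occurs in your adolescents.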